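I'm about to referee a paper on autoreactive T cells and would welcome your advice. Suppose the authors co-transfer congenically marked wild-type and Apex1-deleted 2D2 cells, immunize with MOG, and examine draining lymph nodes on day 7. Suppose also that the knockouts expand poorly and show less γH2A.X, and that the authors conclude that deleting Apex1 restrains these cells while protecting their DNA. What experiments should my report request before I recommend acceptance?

Data like these arise against a bright background, since healthy CD4+ T cells become strongly γH2A.X-positive when they proliferate. Without Apex1's endonuclease activity, dividing cells accumulate abasic sites and expand poorly, yet in lymph nodes they can stain less than their wild-type neighbors. The authors could thus be describing heavily damaged cells as protected. Make direct lesion measurement your main condition, and request the following steps.

1. They should label both genotypes with a division dye and co-transfer 2 million 2D2 cells of each, one day before immunization. All comparisons should be paired within hosts.
2. On day 4, they should sort each genotype into cells with 0, 1–2 and more than 2 divisions, and quantify abasic sites with an aldehyde-reactive probe. Dividing knockouts can reach a few thousand sites per million base pairs, while wild-type levels are barely detectable.
3. They should measure cleaved caspase-3 and annexin V. Apoptosis rises in these knockouts during homeostatic proliferation, which is a good reason to look for it after immunization.
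4. They should show naive and activated wild-type γH2A.X controls, so that readers can see how bright healthy cells become.
5. Because the direction of the γH2A.X difference is not consistent between laboratories, they should confirm it in live cells at an early time and on days 5 and 7. Ask for the comparison both overall and matched for division and DNA content.
6. They should interpret that comparison explicitly. Equal or higher knockout staining overall means dropping the claim of a lower signal at that time. A gap that disappears with matching is mainly attributable to cycling. A gap that persists makes reduced repair signaling more plausible.

Recommend major revision, and ask that the claim of protection be removed unless the abasic-site measurements support it.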